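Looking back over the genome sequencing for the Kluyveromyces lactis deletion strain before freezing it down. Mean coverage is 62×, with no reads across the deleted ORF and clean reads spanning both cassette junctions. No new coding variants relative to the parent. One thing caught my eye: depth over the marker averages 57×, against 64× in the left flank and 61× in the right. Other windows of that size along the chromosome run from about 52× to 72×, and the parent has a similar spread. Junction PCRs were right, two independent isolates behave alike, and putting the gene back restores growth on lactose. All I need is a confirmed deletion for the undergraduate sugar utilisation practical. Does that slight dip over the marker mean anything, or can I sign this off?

You can sign it off. A depth of 57× sits comfortably within the 52× to 72× range of comparable windows, and the parent shows the same spread. Variation of that size comes from ordinary sampling and library biases such as GC content. The marker is at about 0.92 of the genome mean, just as expected for a single copy.

The deletion itself is established by the absence of ORF reads and the clean junctions, backed by PCR. Two matching isolates and restored growth on complementation tie the lactose phenotype to that gene, so no further verification is needed.

For freezing and the practical:

- Freeze several vials from a fresh culture in 15 to 25% glycerol at −80 °C, along with the parent, the second isolate and the complemented strain.
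- Streak from frozen stock onto YPD about three days before you need colonies and grow at 28 to 30 °C, using selective medium for the complemented strain if it carries a plasmid.
- Have students compare strains on defined medium with 2% glucose or 2% lactose, plus any required supplements, because rich medium allows background growth that blurs a negative result.

For the strain record, "Deletion confirmed by sequencing, junction PCR and complementation; marker depth consistent with one copy" covers it.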